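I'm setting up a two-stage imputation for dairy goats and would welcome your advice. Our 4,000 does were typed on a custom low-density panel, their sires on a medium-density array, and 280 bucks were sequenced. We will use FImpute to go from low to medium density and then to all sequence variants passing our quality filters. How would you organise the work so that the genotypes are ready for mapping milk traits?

The step up to sequence needs the most care. A short region with a glut of variants and hardly any array markers can pass quality filters yet halt FImpute for that whole chromosome. This is known in sheep and cattle, but their coordinates won't transfer, so you need to check your goats directly.

1. Start by counting sequence variants and each array's markers in successive 1-Mb intervals. Using chromosome medians as a guide, since no cutoff is validated, list the marker-poor intervals with the most variant-rich first.

2. When a chromosome aborts, strip its top-listed block from all genotype files and the map, rebuild the indices and try again. Describe that block as untested.

3. Retain and label the other listed intervals, because finishing does not make them accurate.

4. Validate in five folds, removing each set of bucks from both references, masking them to the low-density panel and running both stages. Plot the mean correlation between true and imputed genotypes by interval, and treat milk associations as doubtful wherever it falls under about 0.7.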